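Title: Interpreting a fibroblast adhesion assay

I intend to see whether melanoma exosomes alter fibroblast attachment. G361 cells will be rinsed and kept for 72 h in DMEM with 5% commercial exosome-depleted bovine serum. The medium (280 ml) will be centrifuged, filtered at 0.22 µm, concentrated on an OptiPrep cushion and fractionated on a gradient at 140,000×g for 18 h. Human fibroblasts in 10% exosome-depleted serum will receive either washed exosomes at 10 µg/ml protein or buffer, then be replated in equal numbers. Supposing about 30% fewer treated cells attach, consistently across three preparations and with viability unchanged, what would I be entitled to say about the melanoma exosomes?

The treated fibroblasts receive whatever survives purification, so the question is whether anything accompanying the melanoma vesicles could plausibly reduce attachment by 30%.

Serum is the first candidate. Depletion is incomplete, and 280 ml of medium contains 14 ml of serum, whose remaining vesicles could co-purify. To explain the result, however, these remnants would need substantial anti-adhesive activity at a fraction of the 10 µg/ml dose. Most bovine vesicles have already been removed, the gradient separates out most soluble protein and light lipoprotein, and G361 cells have had 72 hours to contribute their own vesicles. Both fibroblast groups also already encounter the same residual material in 10% depleted serum. Purification could raise that exposure, but fibroblasts attach readily even in undepleted serum, making this an unlikely main cause.

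OptiPrep is the second candidate, since buffer controls never encounter it. Iodixanol is nonionic and well tolerated by cells, and washing followed by dilution into medium should leave far too little to alter osmolality or cell settling. The clearing spin and filter mainly remove debris and larger vesicles, while replating is shared by both groups. Equal cell numbers and unchanged viability exclude simple cell loss.

The supported conclusion is that G361 exosome preparations, at 10 µg/ml, reproducibly reduce fibroblast attachment by about 30% under these conditions without reducing viability, with melanoma-derived vesicles the likeliest cause. Identically processed unconditioned medium would strengthen that attribution. The experiment does not identify the responsible cargo or show that the effect is unique to melanoma exosomes.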